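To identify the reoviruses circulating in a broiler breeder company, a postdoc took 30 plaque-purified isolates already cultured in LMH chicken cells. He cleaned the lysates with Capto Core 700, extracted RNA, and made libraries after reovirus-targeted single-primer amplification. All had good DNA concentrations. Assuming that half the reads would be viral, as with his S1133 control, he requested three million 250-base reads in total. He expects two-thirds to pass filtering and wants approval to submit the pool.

The usual approach treats resin-cleaned, selectively amplified material as mostly viral, but field isolates prepared this way are typically 95–99% something else, largely host. Large chicken RNAs probably bypass the resin and get amplified too. Good DNA concentrations cannot reveal this, and culture-adapted S1133 is an overly favorable guide.

His 100,000 reads per isolate, at 2% viral, would provide 100,000 × 250 × 2/3 × 0.02 / 23,500, or about 14×. The target is 200×, which would take roughly 1.4 million reads each.

I recommend remaking the libraries from RNA with an rRNA depletion ahead of reverse transcription. He should cover chicken 18S, 28S and mitochondrial RNAs with DNA probes, cut the hybrids with RNase H, digest leftover probes with DNase I, and recover the RNA on beads. For plaque-purified isolates, 50% then becomes a reasonable assumption, and his order exceeds the 56,000 reads each would need.

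That expectation comes from few isolates, so he should first map a small pilot to both genomes. In the final assemblies, he should inspect coverage segment by segment.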